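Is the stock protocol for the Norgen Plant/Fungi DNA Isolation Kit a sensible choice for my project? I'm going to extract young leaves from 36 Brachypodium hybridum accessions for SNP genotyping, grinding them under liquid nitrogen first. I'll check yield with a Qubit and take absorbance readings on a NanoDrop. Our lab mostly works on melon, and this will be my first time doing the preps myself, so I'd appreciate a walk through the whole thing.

Yes, the stock protocol suits your plants, including its 65°C lysis.

Your labmates may skip the heat, and for their material that is right. With this kit, young leaves of melon, watermelon, tomato and squash give more DNA when lysed at room temperature. But you are extracting the grass Brachypodium hybridum, where heating increases the yield by roughly a third. Borrowing a melon protocol would cost you DNA.

Take the reagent volumes and spin settings from your kit insert, and work in this order:

1. Preheat a block or water bath to 65°C. Label your tubes, and check that ethanol has been added to the wash concentrate.
2. Weigh a similar amount of young leaf for each accession, staying within the kit's tissue limit.
3. Grind each sample to a fine powder under liquid nitrogen. Grass leaves are fibrous, so look for intact strands, and keep the powder frozen until the buffer goes in.
4. Add the lysis buffer and RNase as directed, and mix until no dry clumps remain.
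5. Incubate at 65°C for 10 minutes, inverting the tubes a few times.
6. Follow the insert for adding binding buffer, chilling and clearing the lysate. Transfer the clear liquid without disturbing any debris.
7. Add ethanol as specified, mix, and spin the liquid through the DNA-binding column.
8. Do all the washes and the drying spin, since leftover ethanol can interfere with later reactions.
9. Elute each accession into a clean tube, using the same volume throughout.
10. Use the Qubit for concentration, and multiply by the eluate volume to get total yield. Record A260/A280 and A260/A230 on the NanoDrop, then freeze the DNA until you submit it.

This species needs no preliminary temperature comparison. Set the block to 65°C and extract your accessions as the manufacturer describes.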